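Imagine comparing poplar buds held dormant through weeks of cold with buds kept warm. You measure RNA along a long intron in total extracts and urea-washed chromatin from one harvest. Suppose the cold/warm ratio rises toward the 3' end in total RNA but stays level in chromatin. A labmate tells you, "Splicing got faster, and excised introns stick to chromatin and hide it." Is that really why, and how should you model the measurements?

That explanation is possible, but retention of excised introns has not been shown to cause such a pattern. Slower lariat degradation in the cold could also give the appearance of retention. Build a model that accommodates either.

At steady state, signal equals production rate times lifetime. Let transcripts initiate productively at rate F. Once position x is made, polymerase moving at speed v needs (L − x)/v to finish an intron of length L. Processing at rate ks adds 1/ks. After excision, degradation moving 5' to 3' at speed kd reaches x in x/kd. Weighting that last interval by the fraction f of lariats in the sample gives:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

For total RNA, f is 1. For chromatin, it is an unknown that may be zero.

The slope is F × (f/kd − 1/v). It vanishes if f/kd equals 1/v, which requires kd no greater than v. A splicing change would then scale all positions equally, just as initiation does.

The same expression tells you what to check first. Calibrate warm total RNA against genomic DNA. If it declines, kd exceeds v and cancellation is unlikely. Extra processing time then counts most at the 3' end, so at unchanged speeds your rising ratio means slower splicing. If the warm profile rises, faster splicing can give that ratio. For a flat or rising profile, allow for cancellation.

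Now constrain v by polymerase profiling. Divide counts from −150 to +400 bp around the first major polyadenylation site by the other gene-body counts. With termination dwell time fixed, this index scales with speed. Fit both ratio profiles for changes in F and ks, sharing f between conditions, and compare chromatin f = 0, free f and variable kd.

Finally, spliced/unspliced RNA equals cleavage rate over mRNA decay rate, so measure that ratio and the half-life in both sets of buds. Report faster or slower splicing when the resulting cleavage estimate and the alternative fits point the same way.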